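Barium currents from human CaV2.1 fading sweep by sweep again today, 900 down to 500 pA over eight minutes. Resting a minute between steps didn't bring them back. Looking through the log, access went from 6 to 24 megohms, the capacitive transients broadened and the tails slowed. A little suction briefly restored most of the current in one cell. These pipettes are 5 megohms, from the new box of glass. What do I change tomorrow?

Change the pipettes first. Access rising to 24 megohms, slower transients and tails, and rescue by suction all say that membrane is resealing over the tip. Adjust the puller for the new glass, rerunning the ramp test if it has one, and aim for 2 to 3 megohms with a short taper and a light fire polish. If any old glass remains, pull a few from that for comparison.

Break in fully, then release the suction and check that no negative pressure is trapped in the line. Start with access below about 8 megohms, compensate 70 to 80%, and include a small test step in every sweep. If access creeps up, clear it early with brief suction or slight positive pressure, then readjust compensation and take a new baseline. Drop cells that pass 10 megohms or change by more than about 20%.

If wider tips still close up, use freshly filtered internal and check that its osmolarity is about 10 mOsm below the bath. Watch for pipette drift too, and choose round, isolated cells.

Only chase true rundown, starting with fresh MgATP and GTP, if the current still fades while access holds steady. Leave today's affected cells out of any kinetics or voltage dependence, since 500 pA through 24 megohms is a 12 mV error before compensation.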